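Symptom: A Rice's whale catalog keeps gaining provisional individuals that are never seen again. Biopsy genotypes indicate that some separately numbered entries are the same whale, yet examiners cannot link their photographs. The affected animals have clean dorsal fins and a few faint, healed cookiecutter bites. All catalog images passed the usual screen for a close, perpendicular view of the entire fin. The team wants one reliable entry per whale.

Likely cause: The screen may have removed the frames that show the bites best. Healed bites are depressions, and their relief can be more obvious from ahead or behind than from abeam.

Fix: Reopen the rejected files and recover all readable views, regardless of angle, distance, or whether the fin appears. Treat oblique and perpendicular shots of the same patch as different evidence. Then give each image two grades.

The body grade is focus (excellent 1, moderate 4, poor 9) plus contrast (ideal 1, reasonable 3, poor 9). Read 2–4 as excellent, 5–7 as good, 10 as fair, and 12 or above as poor.

The fin grade adds angle (perpendicular 1, slight 2, oblique 9) and visibility (complete 1, obstructed 8). Even an immaculate oblique image reaches 12 and rates poor, so use only the body grade for bites.

Merge entries when two examiners agree on multiple body marks, at least one of them conspicuous.

Check: See whether the recovered frames link the genetically identical entries. No best angle has been established, so trace known bites through surfacing sequences to set your limits.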